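A cell biologist would assume that leukaemia cells without mature surface markers have failed to differentiate. But under a drug that blocks lipid attachment to proteins, the maturation genes still turn on. The markers probably just cannot reach the surface.

An ecologist might likewise take reduced carbon dioxide from soil organic matter as slower decay. After sugar is added, however, microbes may be burning the sugar while still dismantling that matter for nitrogen. Both treatments can remove the evidence while the process apparently continues.

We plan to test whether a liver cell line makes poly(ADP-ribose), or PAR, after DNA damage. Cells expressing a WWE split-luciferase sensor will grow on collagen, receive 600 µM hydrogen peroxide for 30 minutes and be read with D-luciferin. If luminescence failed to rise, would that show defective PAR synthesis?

Again, a vulnerable step separates event from observation.

| Event | Reporting step | Possible disruptor |
|---|---|---|
| Differentiation | Marker delivery | Drug |
| Decay | Respiration | Sugar |
| PAR synthesis | Light emission | Peroxide |

Competent cells could thus be labelled defective. In osteosarcoma cells, this sensor brightens over approximately 12.5 to 50 µM peroxide, whereas larger doses suppress it, perhaps oxidatively. The liver line's limit is unknown, but 600 µM is suspect.

Run a twofold series spanning 3 to 200 µM beside a matched nonbinding R163A mutant, comparing each line with its vehicle. PAR should raise only the sensor, while interference should lower both. Judge the cells at doses below any downturn.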